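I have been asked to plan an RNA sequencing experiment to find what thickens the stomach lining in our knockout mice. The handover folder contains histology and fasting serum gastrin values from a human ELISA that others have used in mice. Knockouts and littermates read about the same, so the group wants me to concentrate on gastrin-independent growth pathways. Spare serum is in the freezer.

My whole plan rests on that flat result. Citations don't guarantee that a human kit sees even a large rise in mouse gastrin, although I have little evidence on how often kits fail.

Before choosing pathways, I'll assay four mice from an established hypergastrinaemic line beside four matched normals. I'll include spikes and dilutions, but those could pass without the antibody recognising mouse hormone. If the known elevation appears at roughly its expected size, the null becomes credible. Otherwise, I'll send our spare serum for a mouse-validated radioimmunoassay and keep gastrin among the candidate causes.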